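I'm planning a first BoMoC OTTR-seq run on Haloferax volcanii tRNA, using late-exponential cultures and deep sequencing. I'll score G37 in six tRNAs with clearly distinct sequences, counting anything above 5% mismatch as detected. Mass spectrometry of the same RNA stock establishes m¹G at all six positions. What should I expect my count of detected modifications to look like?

People often fear that reads will be assigned to the wrong tRNA, but your six are easy to tell apart.

Your rule does resemble a risky one, in which any deviation above a low bar is declared a find. Applied across a mass of unremarkable material, such a rule collects errors along with discoveries. In a whole archaeal tRNA survey, apparently unmodified G and C often pass 5% and a significance test, so confident calls there need more than 10%, against 5% for A and U.

That overcount needs unmodified positions among those being scored, and you have none. Each of your sites is independently known to be modified, so none can be falsely called modified. Since m¹G37 gives strong misincorporation with this enzyme, expect all six to clear the bar comfortably. Score them at 5% as planned.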